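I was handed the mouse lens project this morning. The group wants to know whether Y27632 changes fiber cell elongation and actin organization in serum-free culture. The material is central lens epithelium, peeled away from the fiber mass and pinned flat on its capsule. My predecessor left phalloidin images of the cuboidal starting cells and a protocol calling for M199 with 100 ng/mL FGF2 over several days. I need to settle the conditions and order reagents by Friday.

My first thought is whether that much FGF2 would distort the controls. It would worry me if I were maintaining intact mouse lenses for a day. Their existing equatorial fibers need only about 1 ng/mL, and even 5–25 ng/mL further suppresses protrusions and tightens tip packing, which can conceal an inhibitor's effect.

But these are epithelial explants, with the fiber mass removed. I have no existing fibers to preserve. The cells must differentiate before I have any elongation to measure, and that takes a high dose. I will keep 100 ng/mL and work as follows.

1. I will prepare the explants as usual, discard any with adhering fibers, and fix a few at the outset to record starting cell height.
2. I will make one batch of the protocol's medium for the drug and vehicle groups. For 10 mL, I need 1 µg of FGF2, which is 10 µL of a 100 µg/mL stock.
3. I will run a short Y27632 dilution series for the full culture period, watching for death and detachment, and select a concentration below those that cause damage.
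4. I will distribute explants from each litter among FGF2 with inhibitor, FGF2 with matched solvent, and solvent without FGF2. The last group shows what uninduced cells look like.
5. I will culture them at 37°C in 5% CO₂ for the scheduled days, renewing all media at the same times.
6. I will fix the groups together and stain for actin, nuclei and β-crystallin. Then I will measure cell length in coded confocal stacks, summarizing each explant separately.

Before interpreting the drug, I want to see elongation and β-crystallin accumulation in the FGF2 vehicle group. If those are missing, I will check the stock's activity. Otherwise, the ordinary comparison of inhibitor with vehicle answers the question. I can order the FGF2 in the amount the protocol requires.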